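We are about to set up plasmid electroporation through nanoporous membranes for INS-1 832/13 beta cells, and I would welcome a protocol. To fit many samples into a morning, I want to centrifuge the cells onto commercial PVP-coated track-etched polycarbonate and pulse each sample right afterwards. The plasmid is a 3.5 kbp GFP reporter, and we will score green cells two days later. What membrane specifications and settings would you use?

The biggest improvement comes before you handle any cells: add about 12 nm of alumina to those membranes by atomic layer deposition at 90 °C. Spinning brings INS-1 cells to the pores, but if you pulse within minutes, PVP-coated polycarbonate delivers very little plasmid. Bare and fibronectin-coated membranes are about as poor, while alumina delivers dramatically more. The gain comes from the surface itself rather than from narrower pores. Better early attachment may be involved, or the DNA may pass through more easily.

Choose 200 nm nominal pores at about 0.6% porosity. Going to 300 nm puts more plasmid in each transfected cell, but transfects fewer and kills more.

Centrifuge at 200g for one minute, then rest the membrane on 0.2 mg/ml plasmid in Milli-Q water. Space the electrodes 0.5 mm apart and give two 40-second trains of 28 V, 200 µs pulses at 40 Hz.

At 48 hours, record absolute cell number along with the green percentage, since you will have fewer cells than in an untreated culture. Book the alumina deposition ahead of your first session.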